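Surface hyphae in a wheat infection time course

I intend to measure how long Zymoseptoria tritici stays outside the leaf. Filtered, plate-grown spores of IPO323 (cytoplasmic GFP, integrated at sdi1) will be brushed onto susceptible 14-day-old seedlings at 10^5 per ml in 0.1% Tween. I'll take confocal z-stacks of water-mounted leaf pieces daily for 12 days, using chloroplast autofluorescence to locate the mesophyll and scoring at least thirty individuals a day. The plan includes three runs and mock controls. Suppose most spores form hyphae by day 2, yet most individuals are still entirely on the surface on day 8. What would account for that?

Let's separate making a hypha from getting inside. Zymoseptoria enters mainly through stomata, whose pores occupy a tiny share of the leaf surface. A slowly extending hypha can wander for days before meeting one, and an encounter need not lead to entry. We therefore have no reason to expect early germination to bring early penetration.

Could the GFP or its insertion be holding the fungus back? We would need a defect that delays entry by days while leaving germination prompt. Cytoplasmic GFP is usually a small burden, and standard sdi1 integration preserves a functional succinate dehydrogenase while conferring carboxin resistance. A slight cost is possible, but one that large is unlikely.

Could we be missing hyphae inside the leaf? Fluorescence does fade with depth in water-mounted tissue. However, entry occurs at the stomatal pore and the cavity just beneath it, and seeing mesophyll chloroplasts tells us that our stacks reach about that level. We might misclassify a few individuals, but hardly most of them.

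So we are most likely seeing a real, prolonged surface phase: germination is fairly quick, while finding and entering a stoma is slow, asynchronous and, for many individuals, never achieved. That is compatible with a susceptible host, because a minority of successful entries can produce disease. We can run the plan as written, plotting the germinated and penetrated fractions separately. For most individuals, the time outside is at least eight days, and for any still outside on day 12 we can report only a lower bound.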